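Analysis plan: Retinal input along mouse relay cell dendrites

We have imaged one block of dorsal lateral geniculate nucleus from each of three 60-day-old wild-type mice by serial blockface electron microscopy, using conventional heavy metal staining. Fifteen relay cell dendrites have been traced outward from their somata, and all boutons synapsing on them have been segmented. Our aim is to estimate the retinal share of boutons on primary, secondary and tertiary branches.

Mitochondria will be rated pale, dark, ambiguous or absent across serial sections, irrespective of bouton volume. Boutons lacking them will stay in the denominator, and their parent axons will be inspected.

A pale or ambiguous rating will only nominate a candidate. Interneuron dendritic terminals (F2 boutons) can match retinal boutons in both size and mitochondrial shade, so appearance alone could inflate our estimate.

Each candidate's full surface will therefore be examined, and those both making and receiving synapses will be classed as F2. The remainder will be traced. We will reject those arising from dendrites with presynaptic sites, accept those on axons with consistently pale mitochondria, and record the others as unresolved.

For each branch order and dendrite type, the putative retinal share will run from accepted/total to (accepted + unresolved)/total, reflecting classification uncertainty alone. We will also state the number of pale F2 boutons.

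Because support for this concern is sparse and inconsistent between laboratories, a blinded annotator will rate confirmed interneuron terminals to establish how often they look retinal in our preparation.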